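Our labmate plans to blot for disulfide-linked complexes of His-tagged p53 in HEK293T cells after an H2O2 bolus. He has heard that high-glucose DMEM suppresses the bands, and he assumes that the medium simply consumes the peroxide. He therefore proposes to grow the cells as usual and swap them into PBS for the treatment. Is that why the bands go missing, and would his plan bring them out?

He is right about the effect, but scavenging by the medium does not explain it. Cells grown at 4.5 g/L glucose give no clear p53 complexes even when the peroxide is applied in PBS, and a higher dose or longer exposure fails too. Cells cultured in low glucose give roughly as much with peroxide as with diamide.

The real reason is unsettled. Plentiful glucose may supply the NADPH that lets the thioredoxin and glutathione systems undo disulfides as fast as they appear. It is also possible that low glucose stresses the cells and encourages oxidation that would not otherwise happen. His write-up should present neither as the demonstrated cause.

He does not need the mechanism to fix the experiment. He should drop the PBS swap and culture the cells at 1 g/L glucose, trying overnight and several days because the required time has not been defined. He should then sample untreated, H2O2 and diamide dishes from that medium at about 15 minutes, block thiols, blot with and without reductant, and report the glucose concentration with the induced bands.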